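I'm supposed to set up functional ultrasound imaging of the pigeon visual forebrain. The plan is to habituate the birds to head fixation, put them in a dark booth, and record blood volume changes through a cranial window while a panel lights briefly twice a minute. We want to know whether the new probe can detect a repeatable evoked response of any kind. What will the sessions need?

I should film the eyes with the panel alone and, if the birds doze, try giving a sip with every light. Just running the panel would assume that they keep watching. In a dark MRI scanner, habituated pigeons can lower their lids and look asleep, and my booth offers similar conditions.

My instinct is to keep water away from an imaging rig. Yet pedestal-fixed pigeons hold their heads about as still when drinking as when resting, and single-shot RARE images at 7T stay about as good. That doesn't establish anything for ultrasound, so I'll inspect frames taken during swallowing for artifacts. I'll also need the video to tell me whether water really keeps the eyes open.

For that pilot, I'll get ethical approval, withhold water overnight, and leave the lower jaw free. I'll start with 0.2 ml, available for 1 s of each 2 s light, followed by 28 s of darkness.

Any repeatable evoked response serves our purpose. If drinking spoils the frames, I'll return to unrewarded lights under eye monitoring. With clean frames and open eyes, I'll keep the sips and record the result as light plus water.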